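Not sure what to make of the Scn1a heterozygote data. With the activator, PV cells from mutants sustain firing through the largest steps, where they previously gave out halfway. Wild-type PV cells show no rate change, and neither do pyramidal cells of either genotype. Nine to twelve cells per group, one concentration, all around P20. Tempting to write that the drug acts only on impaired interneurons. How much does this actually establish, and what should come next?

It supports rescue of sustained firing in mutant PV cells at one concentration around P20. "Only" goes too far, because step firing rates can miss a lower threshold or boosted synaptic input, even in wild-type pyramidal cells. Also, cells that never gave out had no failure to rescue, and these group sizes could miss modest effects. I'd write "improved sustained firing in mutant PV cells, with no detectable rate change in the other groups."

Next, in order:

1. Test the genotype by drug interaction, accounting for animal, and check threshold and spike width in the existing traces.
2. Drive all four groups synaptically, without blockers, to about 50% spike probability, then add drug or vehicle with the stimulus fixed, monitoring the field EPSP. A rise in wild-type cells would rule out "only". I'd expect one with Hm1a in CA1 pyramidal cells, but am less sure elsewhere.
3. Drive wild-type PV and pyramidal cells to failure, then apply drug or vehicle. Rescue there would argue against mutant selectivity.
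4. Try threefold lower and higher concentrations.
5. Check whether inhibition onto pyramidal cells improves during trains.
6. Repeat after P35, when PV firing may have recovered by itself.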